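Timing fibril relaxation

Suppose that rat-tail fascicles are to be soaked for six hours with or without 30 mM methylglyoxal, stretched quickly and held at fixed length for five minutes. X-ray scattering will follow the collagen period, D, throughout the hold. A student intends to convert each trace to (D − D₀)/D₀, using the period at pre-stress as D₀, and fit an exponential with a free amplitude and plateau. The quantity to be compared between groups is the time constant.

The student's analysis is sound. The choice of reference matters when the question is how long a period the fibrils reach. In hydrated rat-tail fascicles at 1.5 MPa, six hours of this treatment takes roughly 1 nm off D₀, so a higher strain could reflect a shorter start, a longer finish or both. Such a question calls for comparing starting periods and giving absolute D with strain and stress.

Here, however, the outcome is a time. Let the period during the hold be

D(t) = P + A exp(−t/τ),

where P is the plateau, A the amplitude and τ the time constant. Normalising gives

ε(t) = (P − D₀)/D₀ + (A/D₀) exp(−t/τ).

Because D₀ is one fixed number for each fascicle, it alters the plateau and amplitude while leaving τ untouched. This holds whatever the size or cause of any difference in starting period.

The student should therefore fit the normalised traces as intended, obtain one τ per fascicle, and compare those values between the groups.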